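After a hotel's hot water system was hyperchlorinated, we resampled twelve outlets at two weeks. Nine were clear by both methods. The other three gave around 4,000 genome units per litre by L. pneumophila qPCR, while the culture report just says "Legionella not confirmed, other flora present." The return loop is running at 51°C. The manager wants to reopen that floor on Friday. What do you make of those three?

I'd treat those three as unresolved, and wouldn't promise Friday. "Not confirmed, other flora present" may not mean a valid negative, and 51°C on the return leaves little margin for cooler branches.

- Live Legionella may have been masked by other flora. This is my first concern, as something is evidently growing at those outlets. It needs reculturing with acid and heat treatment and dilutions.
- The signal may be DNA from killed cells, which is common two weeks after chlorination and should fall with flushing.
- Suspect colonies may have been rejected by latex or cysteine testing, which can miss real strains. PCR or MALDI on the colonies settles that.

Ring the lab today, ask them to keep the plates, and find out whether they were overgrown, whether there were suspect colonies, and what detection limit they achieved. Readable plates with no suspects would favour dead DNA.

Meanwhile, take pre-flush and post-flush samples for both methods. Check that each outlet, or its mixing valve inlet, reaches 50°C within a minute, look for a shared dead leg, disinfect the fittings and flush daily.

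Repeat culture takes up to ten days. If Friday is fixed, reopen only with those rooms and any on the same branch closed, or with Legionella-rated point-of-use filters fitted.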